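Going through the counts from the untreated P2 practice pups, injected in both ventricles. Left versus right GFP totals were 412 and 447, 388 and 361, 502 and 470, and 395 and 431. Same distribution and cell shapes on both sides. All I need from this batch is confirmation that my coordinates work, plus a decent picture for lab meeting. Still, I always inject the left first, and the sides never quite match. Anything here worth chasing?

No, your coordinates work. The sides differ by less than 10%, and each is higher in two pups, so there's no hint that injecting the left first matters. Small differences in delivered volume, section sampling and counting easily produce that much scatter, and the matching distribution and cell shapes are what you want to see.

For lab meeting, choose a representative coronal section with both ventricles in view, and take a low-power GFP and DAPI image with a scale bar, plus a close-up of the cells. Write down the coordinates, depth, volume and injection rate while they're fresh, and go ahead with the real cohort.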